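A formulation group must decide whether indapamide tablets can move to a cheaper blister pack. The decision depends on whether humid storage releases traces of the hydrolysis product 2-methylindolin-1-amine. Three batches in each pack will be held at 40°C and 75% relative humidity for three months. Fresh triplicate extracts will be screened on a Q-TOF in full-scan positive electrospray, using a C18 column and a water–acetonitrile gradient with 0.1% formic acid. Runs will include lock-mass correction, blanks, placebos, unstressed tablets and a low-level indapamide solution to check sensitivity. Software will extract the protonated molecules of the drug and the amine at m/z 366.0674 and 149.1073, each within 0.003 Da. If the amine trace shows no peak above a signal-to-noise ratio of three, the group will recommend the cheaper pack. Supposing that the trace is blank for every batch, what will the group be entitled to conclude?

A blank trace shows that little ion signal reached the detector at m/z 149.1073. To turn that into a statement about tablets, we need to know that the amine, if formed, would have produced that signal.

Several parts of the method are sound. The mass is correct for protonated C9H12N2, and the window of about 20 parts per million is generous for a lock-mass-corrected Q-TOF, so drift is an unlikely explanation. Blanks and placebos guard against false peaks. The sensitivity check, however, uses indapamide, and so establishes sensitivity only for indapamide.

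Why might the product behave differently? Its name suggests an ordinary amine, which we would expect to protonate readily in formic acid. But draw the structure and you will see that the amino group sits on the ring nitrogen. This is an electron-rich hydrazine, and such compounds oxidize easily. A positive electrospray needle is itself an oxidizing electrode, so the compound could appear as a radical cation near 148.099 or a dehydrogenated ion near 147.092. Its weak nitrogen to nitrogen bond could also break in the source, with loss of ammonia giving 132.081. All of these fall far outside the extraction window. We cannot say from the structure which ion will dominate, but nobody has shown that it is 149.1073.

The same reactivity matters before injection. Fresh extracts limit decay in the vial, but cannot recover amine that has oxidized or reacted with excipients during three warm, humid months. A steady parent peak offers little reassurance either, since trace hydrolysis would barely change it.

The group is therefore entitled to say only that the chosen ion was not detected. We can be quite sure that this alone does not justify the cheaper pack, even though the pack may be perfectly adequate. They should hold the recommendation and run authentic amine, spiked into tablet powder at the level that would change their decision, to establish its actual ions, retention time and recovery. They can then search their full-scan data for the right signal. As a precaution against loss during storage, they should also measure the stabler partner product, 4-chloro-3-sulfamoylbenzoic acid, in both packs.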